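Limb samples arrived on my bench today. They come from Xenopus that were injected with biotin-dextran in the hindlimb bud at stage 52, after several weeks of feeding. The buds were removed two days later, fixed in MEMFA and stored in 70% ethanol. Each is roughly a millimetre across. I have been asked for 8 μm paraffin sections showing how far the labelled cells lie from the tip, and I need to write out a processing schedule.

Paraffin sections come from tissue whose water has been replaced by alcohol, then xylene, then wax. In yolk-packed Xenopus blastulae and gastrulae, that exchange may be slow, and 12–16 hours of xylene is reported to improve cutting. My buds are similar in size, but these tadpoles had been feeding for weeks, so their yolk is long gone. I have no reason to lengthen clearing and risk brittleness. I will dehydrate as usual, clear for about 30 minutes until translucent, infiltrate and embed, then cut a spare bud first.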